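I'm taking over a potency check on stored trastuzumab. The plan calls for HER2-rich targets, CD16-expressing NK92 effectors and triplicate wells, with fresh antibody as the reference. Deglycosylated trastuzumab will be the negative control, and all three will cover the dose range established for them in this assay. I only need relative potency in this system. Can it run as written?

My negative is a damaged version of the active molecule, and damage can leave enough function to register, given a sufficiently keen detector. Primary CD56+ cells are that keen. With them, this control behaves like trastuzumab diluted about 200-fold, although reaching only around 40% of the parent's lysis by 1 µg/ml, so I couldn't use it as zero.

But my effectors are NK92. They need far more antibody, and over the established range deglycosylated trastuzumab doesn't trigger them. I'm neither raising the dose nor making claims about donor cells.

I'll run it unchanged, keep the usual negative control, fit four-parameter curves to the stored and fresh antibodies, and report their EC50 ratio.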